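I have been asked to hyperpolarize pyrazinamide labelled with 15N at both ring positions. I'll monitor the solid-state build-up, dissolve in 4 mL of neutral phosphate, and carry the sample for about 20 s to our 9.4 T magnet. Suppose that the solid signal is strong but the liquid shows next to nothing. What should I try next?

A bad glass would be everyone's first guess, but strong solid-state signal would show that the sample had polarized.

That would leave the passage from one magnet to the other, with two proton-accepting sites open to the solvent. Relaxation pathways that hardly matter in a strong field can dominate in a weak one. Nor does a low pKa rule out a role for protons, because it describes an equilibrium and says nothing directly about spin lifetime.

My ring nitrogens could be behaving like the one in nicotinamide, whose polarization can vanish during neutral transfer, with proton exchange as the unproven explanation. If so, longer build-ups would gain me almost nothing, and I might abandon a workable compound. Pyrazinamide is a weaker base, though, and labs don't all agree even about nicotinamide, so I need a test.

I would vary pH before buying anything. In nicotinamide, deuterated solvent, radical filtration and a transfer magnet can all fail at neutrality, while ordinary water at pH 12–13 can work unaided. Its lifetime improves many units above its pKa, and D2O in base can shorten it and lower polarization. I'll therefore aim for final pH values of 7, 9, 11 and 13 in ordinary water, with base only in the dissolution solvent and the same carrying time throughout. I'll look for hydrolysis products and compare liquid signal per unit of solid signal. If my suspicion is right, that ratio should climb with pH.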